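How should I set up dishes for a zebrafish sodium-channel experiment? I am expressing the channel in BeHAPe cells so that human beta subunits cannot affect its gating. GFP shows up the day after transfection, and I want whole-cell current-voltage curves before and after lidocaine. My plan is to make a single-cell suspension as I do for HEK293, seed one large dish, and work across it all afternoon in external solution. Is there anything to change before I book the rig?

An afternoon of failed seals could leave you blaming the fish channel when the preparation was responsible. BeHAPe cells bleb after resuspension in fresh medium or forceful pipetting, and they keep their shape for only about half an hour in external solution.

Book far enough ahead to make conditioned medium. Keep a confluent culture in IMDM with 10% serum for an extra week, then collect the medium, filter at 0.22 µm and hold it at 4°C.

At 24 hours after transfection, release the cells with Versene. Use your conditioned stock for washing, resuspending and plating. Put the suspension straight through a 10 µm nylon mesh, whose cell-sized openings do most of the separating, and keep any further pipetting light.

Replace your large dish with several thinly seeded 35 mm plastic ones, and patch 12–16 hours later. Switch each to external solution only when you are ready, because sealing, baseline and lidocaine must all fit into 30 minutes.

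This advice rests on qualitative experience from one lab, so check for smooth membranes and try a practice session.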